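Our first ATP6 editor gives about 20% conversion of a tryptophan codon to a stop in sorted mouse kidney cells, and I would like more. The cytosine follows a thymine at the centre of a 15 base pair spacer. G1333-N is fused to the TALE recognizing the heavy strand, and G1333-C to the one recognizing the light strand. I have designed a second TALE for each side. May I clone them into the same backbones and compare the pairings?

The usual next move is to vary the TALEs in the existing backbones, and its flaw is that any wrong assignment of the halves passes into every pairing. That happens when G1333-C is on the TALE recognizing the strand that carries a central target cytosine.

Your cytosine is on the heavy strand and G1333-C is on the light-strand TALE, so you already have the favoured arrangement. Go ahead with those backbones. Compare all four pairings after a week by whole mitochondrial sequencing, favouring strong editing and penalizing off-target sites above 5% heteroplasmy.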